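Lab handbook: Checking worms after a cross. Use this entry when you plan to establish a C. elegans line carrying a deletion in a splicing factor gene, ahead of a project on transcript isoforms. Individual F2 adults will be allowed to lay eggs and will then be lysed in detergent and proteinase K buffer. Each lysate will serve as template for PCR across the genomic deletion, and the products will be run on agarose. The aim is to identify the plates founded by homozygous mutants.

Use the ordinary heated lysis. This treatment is a problem when C. elegans RNA is to be sheared and purified afterward, because the RNA comes out degraded despite a normal yield. Intact RNA calls for chilling worms in RNAlater on dry ice and bead-milling them in RLT. The template in this entry is genomic DNA, so the condition of the RNA has no bearing on the bands.

1. Place each F2 adult on its own numbered plate and let it lay eggs for a day. Lysis destroys the parent, so its progeny must carry the line forward.
2. Add fresh proteinase K to the lysis buffer and dispense 5 µL into each PCR tube. A small volume keeps the template concentrated.
3. Pick each parent into the tube matching its plate, and confirm under the microscope that it is in the liquid. A missed transfer gives an empty lane.
4. Prepare a wild-type worm, a known mutant and a tube of buffer alone. These establish the two band sizes and reveal contamination.
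5. Freeze the tubes at −80 °C for at least 10 minutes to help crack the cuticle.
6. Incubate at 65 °C for 60 minutes to release the DNA, then at 95 °C for 15 minutes. The second step inactivates proteinase K, which would otherwise digest the polymerase.
7. Use 1 µL of lysate in a 25 µL PCR with primers flanking the deletion. Allow enough extension time for the longer, wild-type product so that heterozygotes are recognized.
8. Run the products beside a ladder. The long band alone indicates wild type, both bands indicate a heterozygote, and the short band alone indicates a homozygous mutant.
9. Keep the plates whose founders show only the short band, confirm the genotype in several progeny using the same lysis, and freeze the line.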